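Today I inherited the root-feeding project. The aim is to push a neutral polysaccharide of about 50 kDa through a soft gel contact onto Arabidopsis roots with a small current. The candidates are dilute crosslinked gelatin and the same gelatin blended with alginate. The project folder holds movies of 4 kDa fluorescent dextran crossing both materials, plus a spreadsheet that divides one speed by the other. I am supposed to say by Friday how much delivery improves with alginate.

These movies arise from fluid carrying dextran through a polymer network, so the speeds reflect which pores the dextran can use as well as the flow. I cannot assume that hindrance cancels between gels. Even 2% gelatin can roughly halve a large dextran's mobility relative to a small one's, while adding polyacrylate can make the large one the faster of the two. Alginate is also anionic, but the evidence is sparse, differs between labs and may not transfer. I have to test it.

I will run 4, 10 and 50 kDa dextrans in our root medium, with three channels per gel and size. Each channel's resistance, current and length give me E = IR/L. Equal periods with the field on and off give me μ = (v_on − v_off)/E.

Then I will plot mobility against size, letting each gel slope either way. If the blend slopes upward, I will check the dextran for charge without discarding the result. Friday's answer will be the ratio at 50 kDa, which could differ severalfold from the spreadsheet's.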